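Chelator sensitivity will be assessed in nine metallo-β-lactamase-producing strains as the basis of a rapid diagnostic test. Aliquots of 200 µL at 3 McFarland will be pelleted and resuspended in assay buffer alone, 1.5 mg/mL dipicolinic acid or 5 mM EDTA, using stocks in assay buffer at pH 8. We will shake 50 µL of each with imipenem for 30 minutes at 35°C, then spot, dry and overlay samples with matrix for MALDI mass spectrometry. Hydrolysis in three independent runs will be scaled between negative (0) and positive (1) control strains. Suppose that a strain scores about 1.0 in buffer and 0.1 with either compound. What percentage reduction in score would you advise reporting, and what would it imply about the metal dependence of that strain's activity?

Metallo-β-lactamases need active-site zinc to open the imipenem ring, whereas serine carbapenemases do not. Both 5 mM EDTA and 1.5 mg/mL dipicolinic acid, which is about 9 mM, greatly exceed the zinc available in resuspended cells, so strong inhibition within 30 minutes is expected.

At these concentrations, it is reasonable to ask whether the additives could lower the score without chelating anything relevant. Acidification would be the obvious route, but the stocks are in assay buffer at pH 8. Ion suppression could weaken the spectra, but a low hydrolysis score requires intact imipenem to remain prominent, and a general loss of signal would not restore a peak that the enzyme had removed. Two structurally different compounds would also have to produce the same artefact to the same degree. Their shared ability to bind zinc explains the agreement far better.

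The reduction relative to buffer is (1.0 − 0.1)/1.0 × 100. Calculate it against the matched buffer value in each run, and give the mean and spread of the three runs for each compound. It describes an endpoint score and should not be presented as a change in enzyme rate, since the buffer reaction may have reached completion.

Report a reduction of about 90% with each chelator, indicating that this strain's imipenem hydrolysis is predominantly metal dependent, as expected for a metallo-β-lactamase.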